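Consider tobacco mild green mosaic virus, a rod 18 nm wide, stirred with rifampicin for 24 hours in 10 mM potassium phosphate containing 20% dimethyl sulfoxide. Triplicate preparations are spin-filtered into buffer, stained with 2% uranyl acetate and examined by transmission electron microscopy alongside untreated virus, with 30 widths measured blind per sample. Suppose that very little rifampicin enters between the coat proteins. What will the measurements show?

The obvious expectation is that treated and untreated rods will have the same width. Their diameter is set by the packing of coat proteins around the RNA, and a trace of rifampicin would not push that lattice measurably outwards.

Could the solvent widen them by itself, given that the untreated virus never meets dimethyl sulfoxide? It would have to cause a change that survives the return to buffer. Tobamoviruses are very robust, however, and stripping their coat protein takes considerably more than 20% dimethyl sulfoxide. Any slight loosening should relax once spin filtration removes the solvent, since almost no drug is there to wedge the subunits apart. Both samples then undergo the same staining and drying, so flattening or stain penetration should shift their apparent widths alike.

The straightforward expectation therefore holds. Both samples should show intact rods close to 18 nm wide, with individual measurements scattered by roughly 1 to 2 nm, overlapping distributions and no consistent widening across the three treated preparations.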